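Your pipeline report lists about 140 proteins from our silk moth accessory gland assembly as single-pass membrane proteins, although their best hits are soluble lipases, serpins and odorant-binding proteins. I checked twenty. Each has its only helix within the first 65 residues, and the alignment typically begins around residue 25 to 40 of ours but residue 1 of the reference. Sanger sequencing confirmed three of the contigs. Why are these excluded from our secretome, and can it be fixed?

They were most likely excluded because the predicted proteins start too early, and yes, it can be fixed without reassembly. ORF callers favour the longest reading frame, so they can include 5′ UTR sequence. An extra 25 to 40 residues pushes the signal peptide inward, where it is read as a transmembrane helix and fails the secretome filter. Your alignment offsets fit this well. Sanger sequencing confirms the nucleotides, but cannot show where translation begins.

The quickest test is to trim your twenty to the methionine nearest the reference start and rerun SignalP and Phobius. Most should gain a cleavable signal peptide and lose the membrane call. An original ORF marked 5prime_partial, or lacking an initial methionine, is further evidence.

The correction should then cover the whole assembly, since proteins without good hits will be affected too. We should test each methionine in the first 100 residues, accepting a new start when it gives a signal peptide, preserves the domain, leaves no other helix and agrees with homologs. Rescues without homology should be marked provisional, because trimming can make a real membrane anchor look like a signal peptide. Any that fail need their 5′ read coverage inspected.

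Secretome expression totals will then need recalculating. Review the most abundant transcripts by hand, as a few can dominate an accessory gland.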